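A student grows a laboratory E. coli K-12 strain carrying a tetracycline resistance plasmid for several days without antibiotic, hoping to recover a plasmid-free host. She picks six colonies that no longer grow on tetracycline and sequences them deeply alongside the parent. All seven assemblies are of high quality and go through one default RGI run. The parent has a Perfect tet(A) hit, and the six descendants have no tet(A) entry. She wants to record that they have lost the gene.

**1. What is the usual way to read such output, and what is its flaw?**

A gene missing from the report is usually taken to be missing from the genome. This can fail with unfamiliar variants, because a few substitutions may drop a full-length gene below CARD's bitscore cutoff into the hidden Loose category. For isolates with unknown alleles, one would display Loose hits, weigh their identity and coverage, and compare with ResFinder.

**2. Which fact decides whether that flaw matters here?**

The parent's copy scored Perfect in the same run. The only allele in question is therefore one that this pipeline demonstrably detects. Descendants that kept it would carry the same sequence, and a few days of growth would not plausibly produce enough substitutions to hide it in all six.

**3. What should the student do?**

She should accept the default result without further searches for variants. She can record that tet(A) was detected in the parent and not detected in the descendants, giving her versions and settings. Their tetracycline susceptibility agrees with loss of the gene.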